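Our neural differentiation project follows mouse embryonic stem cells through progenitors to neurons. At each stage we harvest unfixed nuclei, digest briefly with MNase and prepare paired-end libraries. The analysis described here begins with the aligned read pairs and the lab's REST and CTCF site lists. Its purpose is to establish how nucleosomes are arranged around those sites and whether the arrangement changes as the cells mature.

The usual analysis assigns 130–200 bp fragments to nucleosomes and those under 100 bp to factors, which risks scoring bound factor as nucleosome. With our type of digest, occupied sites can give central fragments near 122–137 bp, trailing into the core nucleosome range. The first two steps matter most.

1. Extract 162–188 bp for flanking nucleosomes and 122–137 bp for the central track. Withhold 138–161 bp from the flanking track, although it contains 147 bp. Many lightly digested nucleosomes keep some linker, so the longer class gives cleaner separation at the price of fewer reads.

2. Graph fragment length against midpoint distance from the motif at the stage with strongest binding. Place the nucleosome minimum beyond the lengths where the central cluster dies away, preserving the flanks. Always do this, because the starting values rest on one protocol and cell line, and reports from other labs conflict. Genome-wide histograms contain too few fragments from these sites to help.

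3. Process similarly digested stages with identical windows so that they are comparable. Tally each class's midpoints in 10 bp bins, smooth over three bins and divide by the mean of the plotted interval. The result describes positioning and cannot give absolute occupancy.

4. Look for short fragments peaking on bound motifs and long fragments forming arrays around a gap. This confirms separation, although excluded fragile nucleosomes could still occupy the gap.

5. Define clusters from central signal at the bound stage, and plot both tracks for those clusters at all three stages. Averages can mask groups that behave differently.

6. Perform REST and CTCF ChIP at every stage, and H3 ChIP after light and heavier digestion, before identifying the particle or reporting factor loss. CTCF sites may carry fragile nucleosomes, suggested by central H3 that weakens with digestion. Arrays cannot substitute for ChIP. Those at REST sites may outlast most of the central signal, whereas CTCF depletion disrupts arrays, so a fading centre between intact arrays need not mean CTCF has departed.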